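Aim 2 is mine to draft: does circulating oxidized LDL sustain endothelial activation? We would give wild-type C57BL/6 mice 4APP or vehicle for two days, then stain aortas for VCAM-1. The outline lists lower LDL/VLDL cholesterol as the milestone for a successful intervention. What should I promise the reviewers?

I could meet that milestone without testing our hypothesis. These mice lose half their LDL/VLDL cholesterol on 4APP, but their isolated LDL is almost twofold more oxidized per unit of protein. On paper, total oxidized LDL looks roughly preserved.

I'll propose trying oxidized LDL per plasma volume as our first criterion: apoB capture and E06 detection on equal, antioxidant-protected volumes from both arms, diluted alike into the linear range. A decline clearly smaller than cholesterol's would mean cholesterol exaggerates depletion. I'm rewriting the milestone around that comparison.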